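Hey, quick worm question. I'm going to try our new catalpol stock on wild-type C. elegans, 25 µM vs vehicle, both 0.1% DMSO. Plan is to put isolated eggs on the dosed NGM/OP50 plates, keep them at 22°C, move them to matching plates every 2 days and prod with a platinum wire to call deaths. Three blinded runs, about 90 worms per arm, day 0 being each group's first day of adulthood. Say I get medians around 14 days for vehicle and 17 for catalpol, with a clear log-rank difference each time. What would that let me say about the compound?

Because exposure begins at the egg, the first consideration is whether catalpol could simply slow development and so postpone death. That would matter if age were counted from plating, but each group's clock starts at its own first day of adulthood, which removes any larval delay. Misjudging that day might shift a median by roughly half a day to a day. Explaining the whole gap would take a three-day error, about the entire egg-to-adult period at 22°C. Larval exposure could still have lasting effects on the adult, but the resulting extension would be real.

Another possibility is that progeny get mistaken for the original worms, since no sterilising agent is mentioned. At 22°C, eggs need roughly two and a half to three days to become adults, so transfers every two days leave the parents distinguishable. This is unlikely to distort the medians.

Catalpol also contacts the OP50, and live bacteria could metabolise it or change as a food source. Nothing here suggests that this dominates, and it would alter the explanation for the benefit while leaving the survival comparison valid.

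The result would therefore support saying that continuous exposure to 25 µM catalpol from the egg reproducibly extends median adult lifespan in wild-type C. elegans on OP50 at 22°C, from about 14 to 17 days, or roughly 21%, relative to matched vehicle. It would not yet identify a mechanism or show that treatment begun in adulthood is sufficient. Adult-only dosing and killed bacteria would address those further questions, but neither is needed for the lifespan claim.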